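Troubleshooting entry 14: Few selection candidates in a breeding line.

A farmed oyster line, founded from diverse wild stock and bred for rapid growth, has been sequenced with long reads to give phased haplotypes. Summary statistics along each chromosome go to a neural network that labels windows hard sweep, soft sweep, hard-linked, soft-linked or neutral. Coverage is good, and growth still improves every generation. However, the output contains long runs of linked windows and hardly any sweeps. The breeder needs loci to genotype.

Retrain with four extra classes: partial hard, partial soft, and a linked class for each. Favored alleles in this line may still be rising. One common haplotype among diverse others resembles the flank of a finished sweep, which probably explains why networks trained only on fixation mostly call partial hard sweeps linked, even when perfectly centered. They rarely call them soft.

1. Simulate about 2,000 regions for each of the nine classes under the line's history, with your missing-site masks and mispolarization rate.
2. Use 11 subwindows, putting selection in the middle or, for linked classes, in a random flanking one.
3. Stop partial sweeps uniformly between frequencies 0.20 and 0.99. Start soft sweeps at up to 0.20.
4. Normalize diversity, frequency-spectrum, linkage, iHS and SAFE summaries across subwindows, group related rows, and fit a convolutional network.

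Expect to recover most partial hard sweeps with little harm to the original classes, although severe diversity loss will lower accuracy. Support comes from mosquito simulations and findings elsewhere are mixed, so compare both networks' confusion matrices on held-out oyster simulations.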